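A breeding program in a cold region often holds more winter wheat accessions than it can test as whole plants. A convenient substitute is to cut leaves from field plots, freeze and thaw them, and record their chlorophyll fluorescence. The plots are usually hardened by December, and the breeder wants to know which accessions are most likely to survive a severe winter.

The collection date matters most. Freshly hardened leaves predict survival weakly, possibly because their photosynthetic membranes must first experience natural freezing. Wait through weeks of frost, and sample in late winter before growth resumes.

Bag about ten undamaged leaves per accession with ice. In darkness, cool from 0 to −18 °C, hold for four hours and rewarm to 2 °C, ramping at 1.5 °C per hour. Dark-adapt for 30 minutes at room temperature, then record Fo, F300 (300 µs), FJ (2 ms) and Fm.

With VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo), hardier accessions score higher on these indicators:

- Trapping is TRo/CS = Fo(1 − Fo/Fm).
- Electron transport is TRo/CS × (1 − VJ).
- Reaction-center densities are RC/CSo = TRo/CS × VJ/Mo and RC/CSm = RC/CSo × Fm/Fo.

Across accession means, all four should correlate negatively with dissipation, Fo − TRo/CS. Otherwise, resample later. Evidence for this screen is limited, so verify important selections by whole-plant regrowth.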